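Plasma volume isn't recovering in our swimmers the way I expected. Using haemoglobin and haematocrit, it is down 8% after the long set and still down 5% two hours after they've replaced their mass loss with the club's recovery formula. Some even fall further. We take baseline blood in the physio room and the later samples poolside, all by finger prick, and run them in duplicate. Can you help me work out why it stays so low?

My best bet is that the sampling conditions explain much of the deficit. Moving from lying to standing can lower plasma volume by around 10%, and even sitting versus standing shifts it by several percent. If swimmers rest in the physio room but stand around poolside, they will look persistently depleted. Cold, wet fingers and squeezing add further error, and duplicates won't reveal a bias they share.

Take every sample in the same room after 15 to 20 minutes seated, with the arm at the same height. Warm and dry the hand, wipe away the first drop and collect without milking. Keep the analyser there too, away from the humidity.

Next, they may still be short of fluid. Replacing 100% of mass loss rarely restores balance because urine production continues. Reweigh them, towelled dry and after voiding, at two hours. If they are light, give 125 to 150% of the loss over an hour or so, with about 40 to 60 mmol/L sodium.

The formula could also contribute, particularly in those who fall further. A concentrated drink empties slowly and can temporarily draw water into the gut, where it counts on the scales but not in the plasma. Suspect this if it is well above 6 to 8% carbohydrate, rich in protein or leaves them bloated. If it is milk-based, ask about loose stools too, since poorly absorbed sugar can carry that water out. Try it at half strength with the sodium topped up, and add samples at three and four hours.

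The quickest check is to run your usual physio room and poolside routine on a few swimmers on a rest day, without swimming or drinking. An apparent fall of several percent points to the sampling. If there is none, compare the formula with an equal volume of oral rehydration solution after matched sets. Faster recovery on that implicates the formula. If results remain erratic, switch to venous samples with minimal tourniquet time.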